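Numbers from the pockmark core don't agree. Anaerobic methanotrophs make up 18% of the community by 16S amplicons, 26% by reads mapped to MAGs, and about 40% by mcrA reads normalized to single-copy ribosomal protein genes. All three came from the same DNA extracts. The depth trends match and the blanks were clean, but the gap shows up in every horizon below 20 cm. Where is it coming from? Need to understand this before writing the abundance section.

My best bet is that the three methods have different biases, with 16S reading low and mcrA reading high. A consistent gap with matching trends fits that.

Start with the denominators. Mapping gives a share of DNA, while normalized mcrA estimates a share of cells. Unbinned ANME strains, incomplete MAGs and smaller than average genomes all put the mapped figure below the cell fraction. Run SingleM on the raw reads, or calculate the ANME share of your ribosomal protein reads. This is the quickest way to separate the causes: a result near 40% means mapping undercounts, while one near 26% means mcrA is inflated.

If mcrA is inflated, check copy number first. An average of 1.5 copies per genome would explain 40% versus 26%, and near-identical copies can collapse into one during assembly. Some ANME-1 carry a second, truncated mcrA (about 1.4 kb) between integrase genes. If a bin lists only that one, search the raw DNA after mcrG for an uncalled piece of the operon copy. Compare mcrA depth with mcrB, mcrG and the ribosomal genes in each MAG. An excess suggests extra copies or reads recruited from relatives. Place the reads on a reference tree to exclude methanogens and alkane oxidizers. Also confirm that you corrected for gene length, since mcrA is several times longer than most ribosomal protein genes, and that your markers recover bacteria and archaea equally well.

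The low 16S figure probably reflects rRNA copy number and primer bias. Many bacteria carry more operons than ANME do, and common primers mismatch some ANME lineages. Compare your primers with 16S sequences recovered from the metagenomes using phyloFlash. If shotgun 16S also gives about 18%, copy number is the likelier cause. If it is clearly higher, suspect the PCR. Split this by clade, since a change in the dominant ANME could explain why the gap appears below 20 cm.

For the paper, use the single-copy marker estimate as the main figure and report the other three with their denominators. If the gap remains unresolved, give the 18 to 40% range and base your conclusions on the shared depth trend.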